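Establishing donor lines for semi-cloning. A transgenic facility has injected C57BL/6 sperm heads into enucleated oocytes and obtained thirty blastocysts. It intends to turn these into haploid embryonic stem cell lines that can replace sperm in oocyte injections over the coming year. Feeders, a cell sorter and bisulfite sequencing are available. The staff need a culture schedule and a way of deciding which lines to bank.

Keep the cells in a2i and LIF from the day of plating, but give them serum only for the outgrowth and the first one or two passages. The a2i combination replaces the MEK inhibitor of 2i with a Src inhibitor. On its own, that substitution is insufficient: with continued serum, early passages look sound, but paternal methylation at the H19 and IG differentially methylated regions (DMRs) later declines, along with birth rates. Outgrowths started without serum fail to passage, and serum/LIF without inhibitors gives fewer lines.

1. Add 1.5 µM CGP77675, 3 µM CHIR99021, 1,000 U/mL LIF and penicillin/streptomycin to both media below. Always use fibroblast feeders.
2. Remove the zonae and plate the blastocysts in DMEM with 15% fetal bovine serum and standard amounts of nonessential amino acids, nucleosides, glutamine and β-mercaptoethanol.
3. After one or two passages, change permanently to serum-free 1:1 DMEM/F12 and Neurobasal with N2, B27 and 2 mM GlutaMAX.
4. Sort regularly for haploid cells.
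5. Bisulfite-sequence both DMRs at early and late passages, and bank lines highly methylated at both. Retest every edited or single-cell clone, since even good lines are mixtures.
6. Deliver test litters by caesarean section. Natural birth hides the growth-retarded pups that signal imprint loss.

Global methylation cannot replace the locus assays. Depleted 2i cells moved into this medium remethylate their genome without recovering imprints or developmental potential, and must be replaced. A well-methylated line, however, need not be retired for age, and deleting its DMRs offers no known further benefit.

The evidence is limited to a few mouse lines followed to about passage 60, so continue testing your own. Serum is the probable cause of erosion, although the switch changes other ingredients too. Rasgrf1 methylation can still be lost and needs a separate assay if it matters. Long-term feeder-free culture, maternal imprints and other species remain untested.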